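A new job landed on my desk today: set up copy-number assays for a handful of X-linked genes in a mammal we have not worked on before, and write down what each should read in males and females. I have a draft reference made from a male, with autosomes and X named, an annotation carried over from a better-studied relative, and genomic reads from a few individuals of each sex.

My first instinct is to write 2:1 for X-specific genes and 1:1 for pseudoautosomal ones. That leaves out 0:1. The donor's Y reads may have been assembled under another name, even as megabase blocks inside the X or an autosome. The relative's annotation cannot settle that, and neither can a normal-looking average for the X.

So I need local evidence. I'll put everyone on the same scale using their autosomal coverage, then divide mean female by mean male depth in windows across the genome. Sites with no female reads must stay in, because they are what I'm looking for.

Above 1.5, I'll predict twice the dose in females. From 0.5 to 1.5, I'll predict equal doses. Under roughly 0.3, I'll suspect Y and predict no female product, then confirm by PCR on both sexes. Anything between 0.3 and 0.5 stays open.

I'll also find Sry by homology to see how known Y scores here, and adjust my thresholds to the histogram peaks. The cutoff can miss a quarter or more of Y fragments, so exceeding it does not clear a gene.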